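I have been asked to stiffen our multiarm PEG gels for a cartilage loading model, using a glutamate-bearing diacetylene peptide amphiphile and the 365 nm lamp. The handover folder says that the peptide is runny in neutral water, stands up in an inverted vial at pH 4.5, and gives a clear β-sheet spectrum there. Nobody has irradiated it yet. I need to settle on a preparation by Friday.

My instinct is to use the acid gel, but the vial and the spectrum only tell me that the peptide assembles. Diacetylenes need a particular orientation to react, and neutralizing the carboxylates may pack them firmly in the wrong one. I could gain a gel and lose much of the polymer. Stiffness before irradiation won't identify the best condition either, so I have to measure the reaction itself.

First, I'll dissolve the peptide at pH 7 without added salt. A runny solution can already contain long fibers, so it needs no gelling.

Next comes the step that matters most. I'll irradiate 5 mM samples at pH 5, 7 and 9, taking spectra from 30 seconds to one hour. I'll rank them by absorbance integrated from 400 to 700 nm and look for a high A640/A530 ratio, which indicates ordered, blue polymer. Neither number is absolute conversion. Then I'll refine around the winner. The case for pH 7 is thin and the packing explanation is inferred, so my spectra get the final say. If we have variants with one more or one fewer charged residue, I'll include them.

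For the composite, I'll bring every component to the chosen pH, mix 50 mM amphiphile into 10% PEG, and add the cross-linker last. I'll try a positively charged linker, since opposing the fibers' charge can give severalfold more stiffness. Once the matrix sets, I'll irradiate under mineral oil for as long as the slowest sample's modulus takes to plateau, provisionally allowing 45 minutes.

Finally, I'll compare moduli before and after exposure at 0.1% strain and 1 Hz, alongside a nonpolymerizing control. I'll measure again after a day in buffered saline, where I should be prepared to keep only about a quarter of the stiffness. A new sequence, salt or lamp will mean screening again.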